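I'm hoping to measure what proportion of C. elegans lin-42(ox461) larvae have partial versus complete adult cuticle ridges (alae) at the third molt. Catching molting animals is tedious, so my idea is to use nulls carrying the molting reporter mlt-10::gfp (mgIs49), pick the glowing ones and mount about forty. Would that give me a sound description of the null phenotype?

It would substantially understate the defect. In lin-42(ox461), mgIs49 reduces the share of animals with precocious alae from essentially all to around a quarter. Mounting more larvae would only measure that reduced share more precisely.

Use nulls without the reporter:

1. Hatch them thinly on OP50 bacteria at 20°C and keep food plentiful, since starving them can also suppress early ridges.
2. Find third-molt animals by vulval invagination. Age is a poor guide in this mutant.
3. Inspect your forty with differential interference contrast optics, calling alae absent, partial or complete.
4. Report the proportion with any ridges and the proportion with complete ones.

Avoid swapping to the seam marker scm::gfp (wIs51), which all but abolishes these nulls' early alae. The red seam marker elt-5::his-24::mCherry (gaIs233) keeps their frequency intact, though whether it slightly alters completeness is unsettled. Any other reporter would first need comparing with unmarked siblings, using at least 20 animals each.

Because partial versus complete is your main question, take the published numbers from the unmarked line.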